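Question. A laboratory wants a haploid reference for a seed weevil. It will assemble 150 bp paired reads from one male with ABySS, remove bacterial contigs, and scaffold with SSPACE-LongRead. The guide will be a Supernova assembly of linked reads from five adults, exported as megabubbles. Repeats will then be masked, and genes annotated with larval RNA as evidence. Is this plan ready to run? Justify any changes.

Model answer. The product should represent each locus once, but one input represents many loci more than once. Whenever a program can copy sequence from its guide, the guide's redundancy can pass into the result, however clean the starting material.

Here the megabubbles export writes out both haplotypes of phased regions, and scaffolding can install them as separate loci. Pooling five adults probably makes this worse. Many or most complete BUSCOs, genes expected to occur once, will appear duplicated, and the annotation will count alleles as extra genes.

The plan therefore needs a different guide. Sequence one individual, export in pseudohap2 style, and use only one of the two pseudo-haplotypes. Even that can retain extra allelic copies, so examine it for duplicated BUSCOs, regions at half the usual read depth, and a length above the k-mer estimate from one individual's reads. If these indicate leftover alleles, run Purge Haplotigs and recheck before scaffolding. Run BUSCO on the contigs and the finished scaffolds too, to confirm that duplication hasn't risen.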